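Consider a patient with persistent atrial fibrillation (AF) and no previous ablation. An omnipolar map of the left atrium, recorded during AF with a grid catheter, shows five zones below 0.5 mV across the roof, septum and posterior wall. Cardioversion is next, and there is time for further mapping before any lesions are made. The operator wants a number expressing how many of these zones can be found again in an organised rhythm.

The usual approach is to remap at 600 ms and call vanished zones artefact, but this changes rate along with rhythm.

Voltage depends on how tissue conducts at the moment of recording. Suppose F zones are low even at slow rates, R are low only when driven quickly, and U are low only in AF. The AF map shows N = F + R + U zones. Slow pacing detects F, so subtraction leaves R + U, with no way to separate them.

Separation requires a fast, organised rhythm. Therefore, acquire bipolar maps at 600 and then 250 ms, holding catheter, settings, pacing site and the 0.5 mV threshold constant. Accept only 1:1 capture, pausing for hypotension. Zones low at 600 ms give F (fixed), those returning at 250 ms give R (functional), and the remainder give U (unconfirmed).

The reproduced fraction is (F + R)/N, which slow pacing understates by R/N. Expect R to account for about nine tenths of the vanished zones. That proportion has limited support, so check R/(R + U) across your patients.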